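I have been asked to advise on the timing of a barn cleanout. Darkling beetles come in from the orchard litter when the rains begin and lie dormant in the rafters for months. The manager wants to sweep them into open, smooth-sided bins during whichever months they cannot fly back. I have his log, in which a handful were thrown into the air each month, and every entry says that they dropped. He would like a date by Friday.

Any date depends on those beetles being flightless, and the log cannot establish that. Dormant darklings may ignore a throw although they can fly. These came indoors to escape rain, so wetness should motivate them. I'll stand an earthen tile in a tray, half covered with water and clear of the walls, put about 20 beetles on its wet top, and count takeoffs monthly. The water blocks walking away. If any fly, the bins need lids. If none do, I'll check the setup with active beetles before recommending anything.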